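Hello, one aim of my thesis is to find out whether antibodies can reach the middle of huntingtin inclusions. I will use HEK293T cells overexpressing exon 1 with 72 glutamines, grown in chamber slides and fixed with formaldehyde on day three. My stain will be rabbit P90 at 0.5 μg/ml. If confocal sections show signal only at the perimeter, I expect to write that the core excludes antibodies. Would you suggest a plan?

Add mouse PHP9 at 3–4 μg/ml to your P90 and incubate overnight at 4 °C. In fixed HEK293T cells with your construct, PHP9 stains the interior of inclusions that P90 only rims, so P90 cannot speak for all antibodies. What causes this difference remains open. Image both channels through inclusion centers, with untransfected cells as controls. Where PHP9 fills a ring, write that the core contains huntingtin and admits at least one antibody. Where it is dim or also ring-shaped, make no claim and try a different clone or epitope retrieval.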